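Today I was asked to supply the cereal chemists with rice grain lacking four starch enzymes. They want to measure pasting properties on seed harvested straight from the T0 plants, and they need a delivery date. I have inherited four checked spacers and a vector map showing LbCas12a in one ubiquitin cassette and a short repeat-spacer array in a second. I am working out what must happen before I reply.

Any surviving functional allele could segregate into that grain, so I need parents biallelic at all four genes. Relying on Cas12a's own array processing would probably give me few, despite the strong promoter. I will keep the separate Pol II guide cassette and fill it with tandem hammerhead-crRNA-HDV units, one per guide, because near-complete editing in rice depends on having both features. Not every lab sees the same advantage, so I will sequence 30 lines from each layout, with matching spacers, and count complete knockouts before promising grain.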